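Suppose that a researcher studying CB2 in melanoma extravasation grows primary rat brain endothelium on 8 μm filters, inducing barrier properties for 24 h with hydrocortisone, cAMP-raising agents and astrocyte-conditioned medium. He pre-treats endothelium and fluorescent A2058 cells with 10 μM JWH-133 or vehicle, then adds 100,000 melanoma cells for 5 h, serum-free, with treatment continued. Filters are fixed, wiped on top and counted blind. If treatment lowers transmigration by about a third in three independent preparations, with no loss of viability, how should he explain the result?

The final count represents labelled melanoma cells that settled, adhered, crossed the endothelium, squeezed through a pore and stayed on the underside. Fluorescence excludes endothelial cells growing through the pores, and unchanged viability argues against killing. Cells could drop into the lower well and escape counting, but substantial loss is unlikely for an adherent line within five hours.

The larger loss comes at wiping, which removes cells that failed to cross together with any that crossed but remained above the filter. Weaker adhesion, tighter junctions or slower melanoma movement could each account for a one-third reduction. Since both cell types were treated, either could be responsible.

The receptor is also uncertain. JWH-133 binds CB2 at low nanomolar concentrations, but 10 μM without serum is high enough to engage CB1 and possibly other targets.

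He should report that JWH-133 reduces melanoma passage across this brain endothelial model by about a third, consistent with CB2 activation, without yet attributing it to a tighter barrier. Reversal by a CB2 antagonist or knockdown would test the receptor, while separate pre-treatment of each cell type, an adhesion assay and endothelium-free filters would locate the affected step.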